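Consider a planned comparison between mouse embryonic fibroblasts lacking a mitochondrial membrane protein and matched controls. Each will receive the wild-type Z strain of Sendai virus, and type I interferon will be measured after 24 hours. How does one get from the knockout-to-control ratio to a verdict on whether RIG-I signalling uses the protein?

Each concentration comes from one stimulus, one output and one time. The ratio is therefore R(stimulus, output, time), whereas dispensability means that R stays near 1 throughout.

One value could stand for the rest only if they always agreed. TRAF6-deficient fibroblasts show that they do not, and each disagreement dictates a step.

First, their interferon ratio is near 1 with wild-type Sendai but falls partway with antagonist-defective strains or unrelated stimuli. The cause is unknown, and the argument does not require it. Hence add an established C mutant (multiplicity 10, ELISA at 24 hours) and transfected double-stranded RNA.

Second, their IL-6 ratio is low even with wild-type virus. Hence calculate it separately from those for IFNα and IFNβ.

Third, their IRF3 dimerises normally even when interferon falls. Hence also compare phosphorylation of equally expressed IRF7.

Other knockouts may or may not follow this pattern, so measure these ratios for yours. Conclude that the protein contributes if restoring it corrects a low ratio, and that it is dispensable here only if the ratios stay normal across stimuli, outputs and times.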